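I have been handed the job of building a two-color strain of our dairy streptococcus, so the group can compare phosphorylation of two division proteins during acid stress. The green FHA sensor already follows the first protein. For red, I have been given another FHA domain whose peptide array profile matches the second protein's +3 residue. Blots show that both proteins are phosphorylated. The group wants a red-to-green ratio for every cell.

My ratio means little if both colors follow the first protein, and a peptide match cannot exclude that. That protein might offer most of the reachable phosphothreonine, or an extra binding surface. Editing motifs could leave either advantage intact.

So I need each threonine-to-alanine mutant before collecting ratios, with cell shape checked in our acidified medium. If both colors disappear with the first site, I should try more domains with different preferences. Should they all follow it, availability becomes my working hypothesis.

I also need models of each domain with both full phosphoproteins. I will look for contacts peculiar to the real recruiter, even outside the usual binding loops, and mutate the substrate side, the sensor side, and both. A non-recruiting homolog could donate loop residues. Phosphorylation and sensor levels must hold steady, and bright clumps would make lost signal ambiguous.

I could then screen red domains in cells lacking the first phosphosite, though that route is unproven. Any hit must require the kinase and the second threonine, even after I restore the first site. Until then, I cannot promise a ratio.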